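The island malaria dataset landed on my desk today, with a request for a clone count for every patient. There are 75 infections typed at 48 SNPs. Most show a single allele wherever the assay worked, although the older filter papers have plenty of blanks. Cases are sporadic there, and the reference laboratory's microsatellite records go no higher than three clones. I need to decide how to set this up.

My instinct is to give THE REAL McCOIL's categorical method a maxCOI of 20, assuming only heavily mixed samples would notice. That assumption fails. At low transmission, single clones with no heterozygous calls can get huge estimates, especially with many blanks or minor alleles.

I will use the locally supported 3, with M0 at 2. Since the evidence is simulated, I will also vary both settings and compare patients individually. If homozygous samples climb, I will call that an artifact. If capped samples show heterozygosity supporting more clones, I will raise the cap.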